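An internal standard is meant to cancel drift in a mass spectrometer. Lipid analysts add a heavy version of their target molecule and measure one against the other. Yet over several days the pair's relative response can itself wander, for unknown reasons, so that late samples read high or low against an early calibration.

Exon arrays attempt a similar correction, detecting splicing by subtracting a whole gene's change from that of each segment. If the algorithm used for genes exaggerates changes relative to the one used for segments, ordinary segments in rising genes look skipped. The mechanisms need not be related: both corrections fail because the benchmark doesn't behave as assumed.

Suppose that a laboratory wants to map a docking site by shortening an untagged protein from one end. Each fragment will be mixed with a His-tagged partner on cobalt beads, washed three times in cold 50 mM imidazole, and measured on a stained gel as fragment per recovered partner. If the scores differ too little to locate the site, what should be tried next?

Before cutting new fragments, examine the benchmark. The recovered partner, or bait, stands where the heavy lipid and the gene signal stood, and is trusted to reflect handling alone. However, bait can withstand imidazole washing better when something binds it. Why, and for how many protein pairs, is unknown. Fragments that bind well would then be divided by larger numbers, flattening the map and making an important region seem dispensable.

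Recalibrating won't help, because the extra bait is really there. Repeat with fixed bait input, beads, washes and loading, including bait alone and each fragment without bait at every dose. Convert bands to picomoles using each protein's own standards, subtract the no-bait background, and compare each fragment directly with the full-length protein. Show bait recovery beside these values, and keep it out of the calculation unless replicates show it to be independent of the fragment added.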